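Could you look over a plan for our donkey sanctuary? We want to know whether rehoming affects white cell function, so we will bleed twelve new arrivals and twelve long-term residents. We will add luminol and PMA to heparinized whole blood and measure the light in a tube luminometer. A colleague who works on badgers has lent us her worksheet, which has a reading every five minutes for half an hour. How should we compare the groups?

A half-hour result could label a donkey a weak responder when it is merely slow. Badger blood peaks at around 10–15 minutes, but horse blood given about 0.9 µM PMA at 37.5 °C peaks at around 50–60. If donkeys resemble horses, your worksheet ends during the rise, understating both peak and total light. The horse timing rests on limited evidence and may not transfer, so establish your own first.

Take a few donkeys from each group. Within 30 minutes of bleeding, mix 10 µl of blood with 90 µl of 10⁻⁴ M luminol and 10 µl of 10⁻⁵ M PMA, alongside a control with buffer replacing PMA. Keep the tubes dark at 37.5 °C and read every five minutes for at least 90 minutes. If any maximum lies among the final readings, go longer. Fix the duration only after seeing the curves turn downward.

For the main comparison, divide readings by each draw's neutrophil count, then fit a mixed model with group, time, their interaction, a random intercept per donkey and autoregressive errors.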